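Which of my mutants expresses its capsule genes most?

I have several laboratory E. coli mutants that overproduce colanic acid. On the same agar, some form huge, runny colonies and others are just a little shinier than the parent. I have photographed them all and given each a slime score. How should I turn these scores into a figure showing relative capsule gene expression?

Best answer: Present them as colony descriptions, and call the expression ranking undetermined. Sliminess can mainly reflect how much polymer is shed. A strain that keeps its capsule anchored may look modest while expressing the genes far more strongly. You cannot simply reverse your scores either, because the evidence is thin and strong activation has not been shown to cause anchoring.

To get a ranking, grow broth cultures with the same medium and temperature as your plates. Sample exponential and stationary phases, since the order can change.

Before harvesting, spin 1 ml at 3,300 × g for 10 minutes, then divide the turbidity halfway down the tube by the starting turbidity. A ratio well above the parent's suggests that encapsulated cells are staying suspended. Keep that liquid in your extraction, or you may discard the cells you care about.

Then run RT-qPCR for the capsule gene *wza*, with *rprA* as a second readout of the Rcs pathway that controls it. Normalize to 16S rRNA and then to the parent, and plot those values.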